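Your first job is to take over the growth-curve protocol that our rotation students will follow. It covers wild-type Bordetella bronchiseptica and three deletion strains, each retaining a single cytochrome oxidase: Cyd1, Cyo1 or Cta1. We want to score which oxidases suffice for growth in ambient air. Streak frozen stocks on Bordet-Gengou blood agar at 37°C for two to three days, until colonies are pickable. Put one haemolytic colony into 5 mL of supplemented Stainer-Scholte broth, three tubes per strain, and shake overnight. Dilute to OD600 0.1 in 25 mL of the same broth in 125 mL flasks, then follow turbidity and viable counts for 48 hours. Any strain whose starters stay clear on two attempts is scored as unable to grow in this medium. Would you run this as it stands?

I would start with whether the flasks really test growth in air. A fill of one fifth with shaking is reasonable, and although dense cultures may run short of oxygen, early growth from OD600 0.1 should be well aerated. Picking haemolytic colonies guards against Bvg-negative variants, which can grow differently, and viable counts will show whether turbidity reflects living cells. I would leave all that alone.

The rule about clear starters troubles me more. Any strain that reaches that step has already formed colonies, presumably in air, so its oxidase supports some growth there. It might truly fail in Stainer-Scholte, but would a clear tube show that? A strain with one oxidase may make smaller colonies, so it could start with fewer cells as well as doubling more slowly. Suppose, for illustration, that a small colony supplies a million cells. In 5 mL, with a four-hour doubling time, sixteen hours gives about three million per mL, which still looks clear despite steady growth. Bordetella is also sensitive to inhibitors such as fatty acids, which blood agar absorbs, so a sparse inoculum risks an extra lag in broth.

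What would your second attempt actually vary? It picks a new colony, but keeps the deadline and the medium that colony came from. Any failure caused by either would repeat faithfully, and a healthy wild type would not expose a problem peculiar to a mutant.

From the description alone, I would have suspected the deadline and had little reason to blame the plate. The plate's importance emerged only by experiment, and the evidence for it is still limited. Cells with only Cta1 fail in Stainer-Scholte broth when they come directly from Bordet-Gengou, although they grow at roughly the wild-type rate if they have first formed colonies on Stainer-Scholte agar. This is an unexplained property of that strain, and I would not assume it of other mutants.

I would therefore change the protocol before handover. After checking haemolysis, pass all four strains once over supplemented Stainer-Scholte agar at 37°C until colonies are pickable, so that their histories match. Then inoculate your three 5 mL starters and run the 48-hour curves from OD600 0.1. Give thin starters a second day, and call them negative only if viable counts are not rising. On the first run, also start tubes at matching density straight from blood agar, which will show whether the previous medium decides the outcome for your stocks.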